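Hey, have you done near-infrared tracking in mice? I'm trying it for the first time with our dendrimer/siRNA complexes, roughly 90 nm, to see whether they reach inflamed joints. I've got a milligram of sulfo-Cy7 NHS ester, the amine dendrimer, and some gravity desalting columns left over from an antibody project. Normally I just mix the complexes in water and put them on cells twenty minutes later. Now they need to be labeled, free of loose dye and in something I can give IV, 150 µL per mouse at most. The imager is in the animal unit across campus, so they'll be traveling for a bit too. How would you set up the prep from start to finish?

I haven't done bench work myself, but I'd label and purify the dendrimer first, then make the complexes at the animal unit. That keeps the particles off the column, where they tend to stick.

Dissolve the dendrimer at 5 to 10 mg/mL in 0.1 M bicarbonate, pH 8.3, removing any methanol first and avoiding Tris. Make the dye up at 10 mg/mL in dry DMSO, add about 1.5 equivalents per dendrimer, and leave it for two hours in the dark. Aim for roughly one dye per dendrimer to limit quenching.

Check the column cutoff, since antibody columns can lose small dendrimers. G-25 suits PAMAM G4 and up, while smaller ones need dialysis with a suitably low cutoff. Run it in 150 mM NaCl to help release electrostatically bound dye, collect the first colored band, then pass it through a fresh column into 10 mM HEPES, pH 7.4. Check for free dye by TLC, measure dye at 750 nm and estimate dendrimer recovery with TNBS so your N/P ratio stays right.

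For 1 mg/kg in a 20 g mouse, mix 20 µg siRNA with dendrimer at your usual ratio, finishing at 100 to 125 µL in HEPES with 5% glucose. Use sterile, RNase-free components, make 30% extra and wait your usual twenty minutes. Start with 20% labeled dendrimer. Rehearse this with DLS out to two hours, because it's much more concentrated than a cell prep. If it aggregates, lower the concentration. Carry the components cold and dark, then mix at room temperature.

Pilot two mice for tolerability and signal, then include healthy and free-dye controls. Shave the joints and image at baseline, 1, 4 and 24 hours, followed by excised joints and organs. Start alfalfa-free chow a week or two ahead to cut gut background. You'll be tracking the dendrimer, so confirm cargo delivery later with labeled siRNA.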